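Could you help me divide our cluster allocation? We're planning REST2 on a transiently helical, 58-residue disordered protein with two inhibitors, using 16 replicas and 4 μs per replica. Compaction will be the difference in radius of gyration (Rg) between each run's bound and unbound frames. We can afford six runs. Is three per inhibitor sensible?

Before counting repeats, notice that each control is selected from within its own treatment. Binding can remove particular shapes from such a control, and repeating a biased comparison may only make it more precise.

Your inhibitors could leave extended chains in the unbound set, making themselves look like compactors. That is probably why unbound frames can be about 1 Å larger than a ligand-free simulation, even when apparently converged. The offset can account for the whole effect.

I'd book two runs per inhibitor and two of the protein alone, matched in force field, box, ladder and length. Report bound minus apo Rg, adding blocking errors in quadrature, and use the repeats to see whether any unbound–apo mismatch persists. Reserve analysis time for joint maps of Rg and helicity, since an inhibitor can enrich compact helical states without moving the mean.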